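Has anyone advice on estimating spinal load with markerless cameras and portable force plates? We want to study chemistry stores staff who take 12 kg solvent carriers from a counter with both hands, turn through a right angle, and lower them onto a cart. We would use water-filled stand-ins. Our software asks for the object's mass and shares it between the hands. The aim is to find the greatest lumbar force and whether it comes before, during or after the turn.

That mass field deserves more attention than the cameras. It typically gives each hand F = −(m/2)(a − g), where m is the object's mass, a is hand acceleration and g is the gravity vector. For paced, symmetric 15 kg lifts in the OpenSim lifting full-body model, this works in mid-lift but raises most pickup and placement peaks by up to about a quarter, and moves them towards the ends of handling. It probably does so by ignoring support from the surface. Such a bias could make the counter look worse than the turn.

Your task is asymmetric and your model may behave differently. Results also differ between labs, so check before relying on any part of the curve, including the turn.

1. Track the carrier and the body in synchrony with the plates, and mount six-axis load cells at both grips.
2. Bring the measured forces, moments and application points into the laboratory frame. Apply them as external loads and set the object's mass to zero.
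3. Find lift-off and set-down from the carrier's height, bearing in mind that it may move before the hands take all its weight. Quarter each phase and extract early and late peaks separately, along with the peak in the turn.
4. Rerun a few trials using only the mass field. Graph L5/S1 force and the vertical pelvis residual, the fictitious force keeping the model balanced, with surface contact marked. A peak coinciding with a residual above 5% of peak net external force is unverified, so compare it with the instrumented version.
5. Publish the largest residual with the root-mean-square value, which can bury a spike. Spikes reveal inconsistency without measuring spinal error. A quiet trace leaves horizontal forces and hand moments unchecked, which matters when people turn.
6. Should the check fail with no load cells available, try leaving out the contact periods. You may lose true peaks, so you could no longer claim a task maximum.

Since you want both the size and the timing of the greatest force, I would instrument the grips from the start.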